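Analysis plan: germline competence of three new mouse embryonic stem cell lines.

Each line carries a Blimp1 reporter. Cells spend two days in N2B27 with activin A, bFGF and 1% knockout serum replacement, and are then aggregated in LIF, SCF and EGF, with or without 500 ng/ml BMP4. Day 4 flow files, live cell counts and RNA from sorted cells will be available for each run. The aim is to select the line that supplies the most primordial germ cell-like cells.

Choice of control. Aggregates without BMP4 will be the biological negative control. That assignment would be unsafe after a preinduction containing BMP4 and a WNT agonist, because some lines then form germ cell-like cells best without more BMP4. The two-day medium here contains neither. These epiblast-like cells still need a BMP signal when they are aggregated, so the conventional analysis applies.

Step 1. Debris, doublets and dead cells will be excluded by the same rules in every file. The independent differentiation will be the unit of replication, and wells within a run will be pooled.

Step 2. For each line and run, the reporter threshold will be placed just above the main population of the BMP4-free aggregates. Reporter-free cells will provide a check on autofluorescence. The threshold will then be applied unchanged to the matched treated sample.

Step 3. Controls are expected to contain very few bright cells. A distinct bright population will prompt a review of sample labels, media and cytometer carryover before that run is used.

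Step 4. Two outcomes will be calculated. Net induction is the positive percentage with BMP4 minus the percentage without it. Yield is the positive fraction in treated aggregates multiplied by live cells per aggregate.

Step 5. Lines will be compared within runs, so that differences between reagent batches are not mistaken for differences between lines. Every run will be plotted, along with mean differences and confidence intervals.

Step 6. Sorted cells will be tested for Prdm14, Tfap2c, Nanos3 and Dppa3, because Blimp1 also marks some somatic lineages. Sox2 expression is expected in mouse germ cells.

Decision. The line with the highest consistent yield and the expected markers will be carried forward at 500 ng/ml BMP4. No claim about functional gametes will be drawn from these measurements.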